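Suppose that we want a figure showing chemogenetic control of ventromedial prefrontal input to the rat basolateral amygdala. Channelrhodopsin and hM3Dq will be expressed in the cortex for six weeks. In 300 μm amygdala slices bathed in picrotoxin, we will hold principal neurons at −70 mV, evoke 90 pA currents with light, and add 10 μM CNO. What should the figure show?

Contamination by feedforward inhibition is the first worry for most readers, but picrotoxin blocks the fast inhibitory currents concerned.

More important is where the receptor sits. We know it as an exciter of cell bodies, and are using it in tissue that contains only the neurons' axons and terminals. A receptor's effect belongs jointly to the receptor and its surroundings, so a change in surroundings reopens even the question of direction.

Our current reports glutamate release from those terminals. If we expect it to grow, we may reject declining cells as rundown, or choose a one-sided test that cannot detect a decrease. The figure would then conceal what the drug does.

For this preparation, the provisional expectation is a fall to about 60 pA, because terminal hM3Dq can suppress transmission here by roughly a third. That is an empirical finding with no known mechanism. It has limited support, and results from other laboratories are mixed, so we must check it.

We therefore accept cells on recording quality and five minutes of stable baseline, regardless of their response to CNO. We deliver paired flashes 50 ms apart every 30 seconds, and compare the final five drug minutes with baseline using a two-sided test. A reduced first current with an increased paired-pulse ratio would suggest diminished release, and channelrhodopsin-only controls should show neither. The legend may say "activation" only if the measured current goes up.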